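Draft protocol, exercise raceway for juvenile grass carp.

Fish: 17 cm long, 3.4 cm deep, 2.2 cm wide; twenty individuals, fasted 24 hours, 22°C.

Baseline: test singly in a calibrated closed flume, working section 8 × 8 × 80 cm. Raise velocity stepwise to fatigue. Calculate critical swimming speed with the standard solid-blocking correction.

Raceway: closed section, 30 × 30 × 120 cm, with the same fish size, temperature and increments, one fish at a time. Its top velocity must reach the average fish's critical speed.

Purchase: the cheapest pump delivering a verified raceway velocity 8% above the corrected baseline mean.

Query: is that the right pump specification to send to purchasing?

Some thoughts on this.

The specification assumes that corrected critical speed transfers between the two sections to within 8%. Fish size, temperature and increments are matched, and testing singly excludes schooling benefits. Verifying the delivered velocity removes doubt about pump losses. That leaves geometry.

Treated as an ellipse, the fish has a cross section of about 5.9 cm², which is 9% of the small flume and under 1% of the raceway. The standard correction adds several percent to the baseline and reasonably accounts for water accelerating around the body. It does not account for changes in how the fish swims.

Those changes matter near fatigue, when carp shift from steady swimming to bursting and coasting. The small flume is under five body lengths long and less than half a body length wide. A steady tail sweep of roughly 3 to 4 cm fits, but leaves only about 2 cm on each side, with less during bursts or sideways drift. The raceway offers seven body lengths and ample lateral room, so a fish can use intermittent swimming more freely and may complete further velocity steps. Slower water near the narrow flume's walls could work in the opposite direction, but cannot be assumed to cancel this advantage.

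Critical speed is thus likely to be higher in the raceway. The size of the gain is uncertain, but it could readily exceed 8%, leaving the average fish still swimming at full pump output.

The specification should not go to purchasing yet. First measure critical speed for a subset of these fish in a section of the raceway's dimensions, using a borrowed pump or flume, and then size the pump above the upper confidence limit of that mean.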